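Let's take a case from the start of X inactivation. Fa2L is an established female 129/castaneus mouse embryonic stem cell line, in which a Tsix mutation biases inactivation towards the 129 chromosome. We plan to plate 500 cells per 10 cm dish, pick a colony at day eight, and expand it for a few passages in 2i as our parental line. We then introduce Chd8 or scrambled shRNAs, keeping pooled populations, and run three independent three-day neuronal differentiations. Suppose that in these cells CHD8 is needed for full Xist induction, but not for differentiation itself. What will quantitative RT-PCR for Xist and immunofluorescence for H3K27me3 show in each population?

I first wonder what sparse plating and colony picking do besides giving a uniform line. Female ES cells can lose an X, and picking an XO founder would leave almost no Xist induction or H3K27me3 domains in either population. However, hybrid lines retain both Xs comparatively well, and the expansion is short, so a mostly XX clone is the likelier outcome. Both pools also share that founder, so partial loss would dilute both signals without creating a difference. Complete loss would be obvious from the failed scrambled control, and a quick check for both X alleles would exclude it beforehand.

Then I consider 2i, which also lowers DNA methylation in female cells and can delay their exit from pluripotency. That might reduce the day-three response, but it affects both populations, and Xist induction doesn't require the imprints that 2i erodes. Delivery and selection of the shRNAs are likewise shared, and pooling averages out integration effects.

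I therefore expect the scrambled population to induce Xist strongly, mainly from the 129 chromosome, with a single bright H3K27me3 domain in a substantial fraction of nuclei. The Chd8 knockdown should still induce Xist above undifferentiated levels, but less than the control, with fewer and possibly fainter domains. The staining difference may be smaller than the RNA difference, because reduced Xist can still recruit Polycomb. General nuclear H3K27me3 staining and differentiation should be similar in both.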